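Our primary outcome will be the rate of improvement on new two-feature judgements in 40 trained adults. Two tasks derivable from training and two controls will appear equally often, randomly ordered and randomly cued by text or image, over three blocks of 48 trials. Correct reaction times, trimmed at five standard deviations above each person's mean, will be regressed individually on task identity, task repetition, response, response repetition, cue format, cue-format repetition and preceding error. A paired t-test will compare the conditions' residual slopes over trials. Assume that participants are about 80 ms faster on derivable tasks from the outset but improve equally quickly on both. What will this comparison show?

I first want to know where the 80 ms goes. Each task belongs to one condition, so the task-identity terms absorb that constant advantage. Subtracting a constant changes a line's height without changing its slope, and random ordering keeps task identity essentially unrelated to time. The shared improvement therefore stays in the residuals.

Could the other regressors remove improvement unevenly? Errors may be commoner early, so the preceding-error term could absorb a little of the trend. To create a slope difference, though, errors would have to precede the two conditions differently over time, which random ordering makes unlikely.

I also consider selection, since dropping errors and very slow responses could remove more early control trials. A five-standard-deviation cutoff removes very few, and missing trials don't tilt a linear trend provided the rest keep their original trial numbers.

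I expect similarly negative residual slopes in both conditions, a mean difference near zero and a non-significant paired test, apart from the usual false-positive rate. That would correctly reflect equal improvement. It would not mean that training gave no benefit, because the 80 ms advantage appears in the task coefficients or early reaction times and needs its own contrast.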